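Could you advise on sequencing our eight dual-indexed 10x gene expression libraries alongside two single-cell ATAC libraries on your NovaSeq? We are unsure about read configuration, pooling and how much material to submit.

We recommend two pools on separate flow cells, one for gene expression and one for ATAC, because their read structures differ.

1. For 3′ gene expression, use 28 cycles for read 1, 10 for each index and 90 for read 2. Allow at least 20,000 read pairs per cell.
2. Standalone ATAC needs paired 50-cycle reads, an 8-cycle i7 and a 16-cycle i5, which carries the cell barcode. Multiome ATAC needs a 24-cycle i5. Allow 25,000 pairs per nucleus.
3. Pool by molarity, weighted by cell number and target depth, with distinct indexes and 1% PhiX. At 8,000 cells per library, you need about 1.3 billion expression pairs and 400 million ATAC pairs, which suits a NovaSeq 6000 S1 and SP, respectively. Choose an S2 for deeper expression data.
4. Plan on about 20 µL of each library at 5 to 10 nM in 10 mM Tris, with the exact minimum confirmed at booking. Submitting them unpooled allows rebalancing after qPCR.

Sharing a flow cell can be economical for smaller projects, but use separate lanes and the longest length required for each read, which means a 200-cycle kit.

Please include kit versions, index set names, expected cell numbers, Qubit readings and fragment traces. If cell numbers are uncertain, a shallow pilot run is worthwhile.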